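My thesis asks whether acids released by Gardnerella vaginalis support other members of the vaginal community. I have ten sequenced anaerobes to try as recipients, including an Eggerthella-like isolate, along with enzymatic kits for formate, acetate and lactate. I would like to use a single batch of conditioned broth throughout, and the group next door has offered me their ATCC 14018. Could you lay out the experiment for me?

Secure a donor that demonstrably makes the acids you are testing before you prepare that batch. The offered culture is the type strain, but it has a premature stop codon in its pyruvate formate-lyase gene, and formate is undetectable among its secretions. A recipient that benefits from formate could therefore appear to gain nothing. Ask for UPII 315-A, a formate producer like other Gardnerella, and work through these steps.

1. Write down the necessary enzymes. Formate needs pyruvate formate-lyase and its activating enzyme, lactate needs lactate dehydrogenase, and acetate involves phosphate acetyltransferase and acetate kinase.
2. Survey G. vaginalis genomes to learn what is typical, then read your candidate's own copies for stops, frameshifts and truncations. Homology hits and species presence tables can conceal damage.
3. Confirm the donor's identity and assay three anaerobic cultures at about 48 hours, deducting matched sterile broth. Consider type status only among candidates that pass.
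4. If formate is scarce, try roughly 10 and 100 mM pyruvate. Follow growth too, since some isolates are inhibited.
5. Add 1 mM sodium hypophosphite to parallel cultures to inhibit the lyase. Expect to lose about nine tenths of the formate but little growth, which is why a healthy culture is no proof of production.
6. Prepare and filter-sterilize the large batch. Include recipients encoding formate dehydrogenase, since many vaginal isolates do not use formate. Your Eggerthella-like isolate is a promising choice.
7. Compare formate, your other acids and pH in inoculated and mock-inoculated filtrate, giving slow growers about five days.
8. Assess growth benefit separately through viable counts with and without 20 mM formate.

Knowledge here rests on few isolates in rich media, and the stop codon has not been proven to cause the defect. Check more donors before generalizing yields, and do not treat broth concentrations as vaginal ones, since formate is rarely detectable in lavage.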